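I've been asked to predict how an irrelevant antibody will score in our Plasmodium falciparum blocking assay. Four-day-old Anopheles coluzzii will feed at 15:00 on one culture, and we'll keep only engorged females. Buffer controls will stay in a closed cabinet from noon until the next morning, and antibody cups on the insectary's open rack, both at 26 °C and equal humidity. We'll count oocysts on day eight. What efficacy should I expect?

My two groups will differ in where they live as well as in what they swallow. Matching the hour and the meal closes two routes by which surroundings could affect an outcome, but any other route stays open, and its effect gets credited to the treatment.

Here the cabinet is dark while the rack gets the room's daytime light. I can't reason out the direction, since the mechanism is unknown, but in this species darkness around an afternoon feed raises both oocyst prevalence and intensity, even with similar meals. The evidence comes from one colony, so I won't guess the size. Still, I expect more infection in the controls, and a positive efficacy for an antibody that does nothing.

Feeding together and picking engorged females can't be trusted to remove this, so I need identical lighting. I'll keep every cup dark for three hours before feeding, under foil during the meal, and in an opaque container for about 18 hours afterwards. Then all will return to the 12:12 cycle together.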